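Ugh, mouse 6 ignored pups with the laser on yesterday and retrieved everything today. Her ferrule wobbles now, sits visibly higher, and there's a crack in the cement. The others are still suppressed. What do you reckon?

Her implant has almost certainly come loose and lifted, so the light is no longer reaching the target. A raised, wobbly ferrule in cracked cement, with the others still suppressed, leaves little reason to suspect the laser or the biology.

1. Stop testing her and don't plug her in or push the ferrule back, which risks brain injury and infection. Recementing it where it sits won't restore the placement either.
2. Have the vet or animal care staff see her today about pain relief and whether she has reached an endpoint. Meanwhile, keep her away from pups and anything the cap could snag on.
3. I'd most likely perfuse her promptly and check expression and the fibre track, though the track may show the original depth rather than today's. Reimplanting is only worth discussing if she is irreplaceable and your protocol allows it.
4. Exclude today's session as an implant failure, with a photo and a note. Keep yesterday's if the cap looked sound on video and histology confirms the targeting, and apply the same rule to every mouse.
5. Check the other caps before their next session, especially those from the same surgery day.

For the next surgeries, get the skull clean and dry, score it lightly, and use an adhesive base such as Metabond, with an anchor screw or two if there's room. Hold the ferrule with forceps when connecting and disconnecting, and replace tight sleeves, since repeated tugging is a common way to lift a cap.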